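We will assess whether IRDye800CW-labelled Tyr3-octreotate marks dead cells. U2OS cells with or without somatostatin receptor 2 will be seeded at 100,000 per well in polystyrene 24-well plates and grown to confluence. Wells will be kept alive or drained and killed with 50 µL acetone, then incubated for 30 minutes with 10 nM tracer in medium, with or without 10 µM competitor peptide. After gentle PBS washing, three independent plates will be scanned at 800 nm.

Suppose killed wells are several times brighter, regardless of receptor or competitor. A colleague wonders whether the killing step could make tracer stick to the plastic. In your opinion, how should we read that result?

Let's start with where acetone treatment comes from. It is a standard way to fix and permeabilise cells on glass slides, and it relies on the support being inert. Here we have polystyrene, which tolerates ethanol but is softened and partly dissolved by acetone.

Is 50 µL enough to matter? Spread over about 2 cm², it makes a layer roughly a quarter of a millimetre deep. We have drained the well, so little water remains to dilute it, and a cell monolayer is no barrier. It will evaporate quickly, but the attack begins within seconds. We should expect a roughened, cloudy floor, possibly with cells lifted off or embedded in it.

That surface could adsorb or trap a dye-labelled peptide, and it could also scatter light and raise the scanner background. Neither effect would depend on the receptor or be prevented by competitor. Since live wells probably read low, retaining only a small fraction of the added tracer could make killed wells several times brighter. Only the killed wells have damaged plastic, and all three plates would reproduce the same artefact.

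We could also be seeing real binding, because permeabilised cells expose proteins to which cyanine dyes can stick. That is quite plausible, but it predicts exactly the same pattern, and nothing in this design separates the two contributions.

So our colleague's concern holds, and we cannot read this result as evidence that the tracer marks dead cells. We should run cell-free wells with and without acetone, each with and without tracer, to size the plastic signal. Then we should repeat the experiment by killing with 70% ethanol or freeze-thawing, or by using acetone on glass coverslips outside the plate. If the increase persists at matched cell coverage, above identically treated blanks, and localises to dead cells under the microscope, we can make the claim.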